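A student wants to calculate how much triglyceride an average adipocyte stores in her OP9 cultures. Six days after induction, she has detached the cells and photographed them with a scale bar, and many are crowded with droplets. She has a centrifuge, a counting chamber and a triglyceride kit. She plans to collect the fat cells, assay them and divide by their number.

Her average depends on which cells she collects, so derive where they go. Lipid, at 0.91 g/mL, occupies a fraction f of each cell. The remainder is about 1.06 g/mL. Adding the masses gives

density ≈ 0.91f + 1.06(1 − f).

Floating in buffer near 1.00 g/mL therefore requires f above 0.06/0.15 = 0.4. Since volume scales with diameter cubed,

f = Σ(droplet diameter³)/(cell diameter³).

A single droplet must span three quarters of the cell. Fatty-looking cells can therefore sink, although this explanation is untested for OP9.

She should expect her pellet to contain every stage, about 7–40 µm, with many cells above 35 µm. Skimming could collect almost nothing. Yet human marrow stromal, C3H10T1/2 and mouse ear mesenchymal cultures can yield floaters, and why cultures differ is unknown.

She should therefore reserve an unspun aliquot, spin gently and examine pellet and upper fractions before discarding either, comparing counts above 30 µm with the aliquot. She can then wash any floating layer, or gently sort pelleted adipocytes by size, before counting and assaying.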